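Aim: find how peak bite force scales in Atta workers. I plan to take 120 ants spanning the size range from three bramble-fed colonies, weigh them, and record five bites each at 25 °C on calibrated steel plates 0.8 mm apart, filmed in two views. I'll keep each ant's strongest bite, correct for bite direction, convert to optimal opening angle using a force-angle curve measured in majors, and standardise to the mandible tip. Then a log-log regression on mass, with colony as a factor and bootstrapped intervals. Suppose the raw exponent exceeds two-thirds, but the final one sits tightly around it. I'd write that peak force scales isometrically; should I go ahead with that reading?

The plates record force at whatever posture they impose on the ant, so our final exponent combines the animals' scaling with any size trend in the corrections. Since those corrections change the conclusion, we need to see what supports each one.

Bite direction and conversion to the tip rest on geometry filmed for each individual, so neither worries me much. Temperature and diet are shared, and colony is in the model. Taking the best of five bites may underestimate the true maximum, but that only alters the slope if effort varies with size.

Opening angle is different. A 0.8 mm gap is modest for a major, but very wide for a worker whose head is roughly a millimetre or two across. Small ants therefore bite with more stretched muscles and different leverage, and probably receive the largest upward correction, which flattens the slope. That could rightly remove an artefact, but only if the majors' curve also describes small workers. Their optimal angle and the decline around it depend on fibre length and joint geometry, which may differ in such a polymorphic ant. We have partly assumed the similarity we want to test.

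Suppose peak force really scales more steeply than two-thirds, and small workers tolerate wide gapes better than majors. We would overcorrect them and could still land on isometry. As a rough illustration, a 60 percent overcorrection at the small end of a hundredfold mass range lowers the exponent by 0.1. Bootstrapped intervals would stay tight because every resample uses the same curve.

I would hold off on writing that force scales isometrically. It may be true, but I am fairly sure these data cannot exclude a correction artefact. We should first measure force-angle curves in small and medium workers using adjustable plate spacing, then recalculate. If the exponent stays near two-thirds, the reading is well supported.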